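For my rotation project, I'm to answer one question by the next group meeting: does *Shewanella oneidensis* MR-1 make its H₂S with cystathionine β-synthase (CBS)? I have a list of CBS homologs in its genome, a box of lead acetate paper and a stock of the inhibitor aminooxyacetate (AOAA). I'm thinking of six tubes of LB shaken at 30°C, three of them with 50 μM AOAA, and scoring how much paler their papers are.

Scoring only paleness would miss the effect. This dose makes aerobic MR-1 in LB give off more H₂S, as does losing *cysK*. My "CBS" hits are annotated as cysteine synthases, enzymes that normally take up sulfide, so similarity never guaranteed a decrease.

I'll score in both directions, pull the papers before they blacken fully and correct for cell density. Repeated darkening counts as a result. Since the drug can't name the enzyme responsible, I'll propose testing a *cysK* knockout and its complemented version next to the parent strain.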